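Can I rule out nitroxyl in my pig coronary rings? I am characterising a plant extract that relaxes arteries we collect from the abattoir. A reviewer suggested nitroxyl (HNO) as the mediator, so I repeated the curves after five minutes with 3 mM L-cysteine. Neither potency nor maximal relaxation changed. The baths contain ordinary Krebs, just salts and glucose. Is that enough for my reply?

Not yet, because your Krebs lacks a metal chelator. In such buffer, freshly added millimolar cysteine can fail to inhibit a genuine HNO donor, and EDTA brings the inhibition back. The evidence is limited to Angeli's salt in rat mesenteric arteries, so you need a positive control to learn how pig coronaries behave.

Make all your Krebs with about 26 µM EDTA. Assign rings to four conditions: extract, extract plus cysteine, Angeli's salt, and Angeli's salt plus cysteine. Keep your present cysteine dose and timing, and repeat the Angeli's salt pair in any other group of animals.

From full curves, calculate ΔpEC50 as control minus cysteine. The fold shift is 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximum, since either a rightward shift or a lower plateau is inhibition.

You can argue against extracellular HNO if cysteine inhibits Angeli's salt and spares the extract. Sparing both means the test failed. Inhibiting both is supportive but falls short of proof, as cysteine can also inhibit sulfide donors. Meanwhile, give the reviewer your buffer recipe and call the result inconclusive.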